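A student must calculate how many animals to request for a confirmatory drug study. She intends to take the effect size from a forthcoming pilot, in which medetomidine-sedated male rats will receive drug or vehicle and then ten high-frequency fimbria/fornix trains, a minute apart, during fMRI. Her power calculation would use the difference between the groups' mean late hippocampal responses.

Sort the pilot sessions by their first response before estimating any effect.

1. How should she sort them? Blinded, she overlays normalized stimulated-side dorsal hippocampal traces, notes which recover before train two, and reports counts per group.

2. Why could plain means mislead? In these rats, slow-recovering sessions have larger late responses, so chance imbalance can inflate the effect and shrink her request.

3. What if the classes differ in controls? She tries a within-class estimate, usable though not proven superior, reports the pooled one too, and budgets for the excluded share seen in her pilot.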